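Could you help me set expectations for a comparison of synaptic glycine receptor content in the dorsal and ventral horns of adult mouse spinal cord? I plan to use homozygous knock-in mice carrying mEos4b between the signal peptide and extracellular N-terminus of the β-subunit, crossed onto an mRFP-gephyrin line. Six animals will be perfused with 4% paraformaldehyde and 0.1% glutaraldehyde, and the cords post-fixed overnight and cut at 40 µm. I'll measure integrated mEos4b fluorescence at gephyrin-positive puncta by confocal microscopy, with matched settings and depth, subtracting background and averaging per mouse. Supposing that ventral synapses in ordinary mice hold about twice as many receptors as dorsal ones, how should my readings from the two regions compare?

Let's start with what counting by fluorescence needs. It works most simply in thin, live cultured cells, where the tag stays bright, background is low and each receptor carries a known number of fluorophores. We need to see whether fixed adult cord keeps those properties.

First, does the tag track receptors? In a homozygous knock-in, every β-subunit is tagged and expressed from its own locus. Since β anchors the receptor to gephyrin, we are labelling the synaptic population, whether its partner is α1 or the α3 found in superficial dorsal horn. The extracellular tag is also well away from the intracellular gephyrin-binding loop. Any modest loss of expression or incomplete maturation should affect both horns similarly and cancel in our ratio.

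Next, we have fixation. Glutaraldehyde can quench fluorescent proteins and add green autofluorescence, but mEos4b was engineered to tolerate harsher fixation than this. Both horns share the same treatment, diffuse autofluorescence comes off with local background subtraction, and large lipofuscin granules can be excluded. To pull a ratio of 2 down to 1.5, we would need leftover background as large as the entire dorsal signal, which is unlikely for clearly resolved puncta.

Finally, we might miss the smallest dorsal synapses, raising the dorsal mean. Detecting puncta in the gephyrin channel avoids selecting directly on receptor brightness, and matching depth limits differences in scattering. We might compress the ratio slightly, but erasing it would mean losing much of the dorsal population.

So we should expect ventral puncta to give about twice the integrated mEos4b fluorescence of dorsal puncta, with the six within-mouse ratios scattered around 2. Mean pixel brightness may differ less, because extra receptors can occupy a larger synapse at similar density, but integrating over each whole punctum captures that difference.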